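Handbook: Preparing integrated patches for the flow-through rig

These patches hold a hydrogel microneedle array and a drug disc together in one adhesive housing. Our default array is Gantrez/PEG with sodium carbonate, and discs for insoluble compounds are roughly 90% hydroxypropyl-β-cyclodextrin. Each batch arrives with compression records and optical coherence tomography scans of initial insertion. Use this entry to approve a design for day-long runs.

1. Prefer citric-acid-crosslinked PVA/PVP, because these discs can make Gantrez/PEG shed tips despite passing dry checks.
2. Leave assembled patches in skin for 24 hours, since initial scans precede exposure to dissolved cyclodextrin.
3. Include discs substituting glucose, which reveal ordinary swelling or peeling damage.
4. Magnify both needles and skin before cleaning, because wiping can remove fragments. Log the percentage of tips missing per array.
5. Approve only gel and disc combinations that emerge whole. Supporting evidence is slim, so verify each new combination.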